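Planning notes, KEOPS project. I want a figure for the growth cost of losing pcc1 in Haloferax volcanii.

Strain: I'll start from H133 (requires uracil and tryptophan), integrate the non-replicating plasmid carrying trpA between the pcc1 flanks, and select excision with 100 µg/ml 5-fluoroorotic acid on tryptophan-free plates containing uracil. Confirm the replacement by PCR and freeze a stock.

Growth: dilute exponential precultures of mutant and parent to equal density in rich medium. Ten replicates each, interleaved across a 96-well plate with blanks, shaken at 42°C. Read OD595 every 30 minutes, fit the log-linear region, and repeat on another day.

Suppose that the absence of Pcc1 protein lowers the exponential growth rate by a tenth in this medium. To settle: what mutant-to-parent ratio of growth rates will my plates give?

The slope of log blank-corrected OD against time gives the exponential growth rate, independent of starting density. Interleaving spreads plate effects across both strains, and rich medium supplies tryptophan, so the mutant's trpA should give little advantage.

Could construction itself alter growth? That would take a secondary mutation with an appreciable effect, or the marker disturbing a growth-limiting neighbour. A targeted replacement involves no mutagenesis, a 10% cost gives suppressors little time to take over before freezing, and nothing here points to a neighbour effect.

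Expected mutant-to-parent ratio: about 0.90, meaning a doubling time roughly 11% longer. Ten wells per strain on each of two days should resolve this.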